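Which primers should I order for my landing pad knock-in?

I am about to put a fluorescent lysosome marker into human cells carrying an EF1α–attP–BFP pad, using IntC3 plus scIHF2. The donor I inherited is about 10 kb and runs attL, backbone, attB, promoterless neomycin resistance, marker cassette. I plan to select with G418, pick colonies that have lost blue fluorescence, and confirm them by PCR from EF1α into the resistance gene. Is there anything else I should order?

Yes, order backbone primers, and reconsider the selection before you transfect. Your plan assumes that attP will react with attB. When attL is also available, IntC3 tends to use it instead, and the backbone goes in with everything else. Your PCR could miss every targeted colony.

Start by redrawing the product. Open the plasmid at attL, align it with the pad's attP, and read all the way around. The exchange is POP′ × BOP′ → POP′ + BOP′, which leaves no attR:

genome – EF1α – attP – backbone – unused attB – neo – marker cassette – attL – BFP – genome.

The backbone now separates neo from the promoter meant to drive it, so consider adding a resistance gene with its own promoter. Losing BFP will not tell you the route, and be prepared for more than half of the resistant, color-switched colonies to fail confirmation.

Next, draw the other two outcomes and screen for all three together, with primers close to the joins:

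- For the whole plasmid entering through attL, use EF1α with the start of the backbone, and the cassette's far end with BFP.
- For the whole plasmid entering through attB, use EF1α with neo, and the end of the backbone with BFP.
- For a circle lacking the backbone, use EF1α with neo, and the cassette's far end with BFP.

Subclone the positives and sequence both junctions. Verify the internal order by PCR, then check copy number on a Southern with a fragment running out into neighboring genomic DNA.

If you need your promoter trap to work as drawn, delete attL, since a donor with only attB recombines conventionally. Removing the backbone would still need its own verified step, such as Cre or Flp excision.

The preference is unexplained and has little testing behind it across cell lines or pad locations. The parallel screen will show whether it holds in yours.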